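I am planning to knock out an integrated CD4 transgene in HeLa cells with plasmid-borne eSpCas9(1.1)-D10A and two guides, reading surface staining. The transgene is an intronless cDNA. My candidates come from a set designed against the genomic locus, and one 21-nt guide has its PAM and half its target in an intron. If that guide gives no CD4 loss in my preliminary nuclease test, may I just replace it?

Yes, replace it. A poor nuclease guide, including a 21-nt one, deserves a trial with the D10A nickase and a strong partner when it is expressed and has an intact site to bind. This guide's site depends on an intron, which your transgene lacks. The nickase needs the target and PAM just as the nuclease does, and no partner can supply them. Design a substitute against the cDNA itself, on the strand opposite its partner, with PAMs outward and within about 100 bp, and carry on.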